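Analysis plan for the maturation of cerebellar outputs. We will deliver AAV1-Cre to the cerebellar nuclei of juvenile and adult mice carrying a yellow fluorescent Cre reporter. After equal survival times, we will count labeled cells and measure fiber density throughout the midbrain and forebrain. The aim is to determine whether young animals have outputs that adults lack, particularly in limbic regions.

Regions will be divided into two groups before ages are compared. Targets established by conventional tracing, including the red nucleus, zona incerta and motor thalamus, will enter the main analysis. Unexpected regions with parabrachial input, including reuniens and the amygdala, will be tabulated separately as unresolved.

A confined injection will not move a region into the first group. In Ai14 mice, apparently confined injections of AAV1-eGFP-Cre tend to infect some parabrachial neurons, and a trace of Cre suffices for labeling. Our reporter and age range call for their own check.

In every brain we will therefore examine the complete ipsilateral parabrachial nucleus, its targets, and the vestibular and cochlear nuclei. Because cerebellar input can itself turn on the reporter in parabrachial cells, injections will include a red, Cre-independent, non-transsynaptic marker. Red parabrachial somata will be read as suggesting leakage or retrograde uptake, and their absence as lowering the likelihood of leakage without eliminating it. Where direct infection is substantial, we will first try reanalyzing without those animals.

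We will describe a limbic region as a juvenile cerebellar output only after retrograde tracing at that age confirms each connection.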